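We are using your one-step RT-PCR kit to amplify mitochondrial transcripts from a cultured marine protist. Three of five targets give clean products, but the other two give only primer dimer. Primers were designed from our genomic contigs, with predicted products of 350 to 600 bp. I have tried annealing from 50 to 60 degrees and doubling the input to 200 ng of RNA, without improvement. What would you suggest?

My best bet is that those two primer pairs don't match the mature RNA. Mitochondrial transcripts in several protist groups are edited or trans-spliced, so genomic primers can cover altered bases or sequence that gets removed. Your three working targets suggest the kit and RNA are fine.

The quickest check is to run both failing pairs on about 10 ng of genomic DNA. If they amplify, redesign from RNA-seq reads or assembled transcripts, aiming for 150 to 250 bp. Without RNA data, try several short amplicons within one conserved coding block, then extend by RACE and sequence the products.

If they also fail on DNA, suspect the primers or a misassembled contig. Check read support at each site, redesign to avoid complementary 3′ ends, and use about 0.2 µM of each primer to reduce dimers.

If the primers work on DNA and match the transcript, low abundance or RNA structure becomes likelier. Heat the RNA and primers to 65°C for five minutes, chill before adding the mix, and reverse transcribe at the top of the kit's recommended range. The fallback is a two-step reaction with random hexamers, followed by nested PCR.

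Include no-RT controls for all five targets, because mitochondrial DNA carryover could be producing your three clean bands. If it is, treat with DNase and repeat.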